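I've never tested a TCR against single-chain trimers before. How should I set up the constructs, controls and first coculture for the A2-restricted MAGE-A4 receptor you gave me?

Start with a cognate trimer and a matched irrelevant one, tested alongside peptide-pulsed cells. I don't have the receptor's details here, so confirm its exact epitope before ordering. Residues 230 to 239 are the usual A2-restricted MAGE-A4 target, but there are others.

Each construct needs a signal peptide, the epitope, a 15-residue flexible linker, mature β2m, a 20-residue linker and the A2 heavy chain without its leader. Y84A helps accommodate the linker. Express them in A2-negative cells such as K562, and check for similar BB7.2 staining. Avoid ordinary 293T cells, which carry A2.

For the first coculture, rest the T cells overnight without IL-2. Plate 50,000 TCR-positive cells with 50,000 targets in 200 µl, in triplicate, and measure interferon gamma or CD137 after 18 to 24 hours. Include both trimers, parental targets, T cells alone, and T2 cells pulsed with 1 µM cognate or irrelevant peptide for 90 minutes and washed. Run untransduced T cells from the same donor throughout.

If pulsed T2 cells work but a well-expressed trimer doesn't, try a disulfide-trapped version, or ordinary A2 with a minigene. If both fail, check TCR expression and the epitope. Trimers bypass processing and display unusually high antigen levels, so confirm a positive result on an A2-positive, MAGE-A4-positive line such as A375.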